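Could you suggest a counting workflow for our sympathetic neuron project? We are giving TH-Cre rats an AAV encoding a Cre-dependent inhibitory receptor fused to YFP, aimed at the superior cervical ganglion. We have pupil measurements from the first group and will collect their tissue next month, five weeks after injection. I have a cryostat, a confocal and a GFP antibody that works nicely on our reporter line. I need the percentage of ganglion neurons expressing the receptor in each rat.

Arrange to count neurons by their YFP mRNA, and order the reagents before you collect tissue. You need an amplified in situ hybridisation kit such as RNAscope, an eGFP probe, a negative-control probe and a positive-control probe for rat. The eGFP probe recognises ordinary YFP, but ask the supplier to check your sequence in case it is recoded.

Your antibody's success on an abundant reporter does not guarantee success with a virally delivered membrane fusion. There may be so little protein per cell that small changes in cutoff move your percentage substantially, with real positives probably missed. Hybridisation works regardless of how much protein accumulates.

Here is the rest of the plan.

1. Give some Cre-negative rats the same virus now, and allow them five weeks too. Leak can only be measured in animals that received vector.
2. Fix and cryosection the ganglia using RNase-free tools and solutions.
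3. Treat with hydrogen peroxide followed by protease, and incubate with probe for two hours at 40°C. Take matching sections through in parallel with the negative probe for background and the positive probe for RNA quality.
4. Complete amplification, develop with Fast Red or fluorescent tyramide, and label all neurons with a general marker.
5. Use one set of confocal settings throughout. Measure probe intensity within each neuronal outline, accepting cells more than two standard deviations above the negative-probe mean.
6. Score around 300 neurons or more per rat, including the Cre-negative animals. Your percentage is 100 times positives divided by neurons scored.
7. Confirm that positives belong to the intended population, using a Cre reporter if available, and probe the spinal cord for spread.
8. Present the figure as mRNA-positive neurons, without claiming that each has functional receptor.

I am extrapolating from limited, unquantified experience with a tagged channel in mouse sensory neurons, so your receptor may stain well. Try the antibody on neighbouring sections, and trust it if positives stand clearly apart and the two counts agree.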